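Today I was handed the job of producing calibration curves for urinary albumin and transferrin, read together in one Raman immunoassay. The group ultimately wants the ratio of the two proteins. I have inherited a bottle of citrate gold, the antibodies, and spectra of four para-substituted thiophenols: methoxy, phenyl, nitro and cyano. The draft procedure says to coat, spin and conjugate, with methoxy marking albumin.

Each calibration signal will come from tags that stayed dispersed long enough to receive antibody. That takes surface charge, which follows the substituent's Hammett σp rather than its polarity. Methoxy (−0.27) donates electrons, so I could lose most of my albumin tag during spinning and undermine the ratio. I will take the highest values, nitro (0.78) and cyano (0.66), whose bands are also distinct. Since σp is only a guide, I will confirm that both resuspended tags match spun, uncoated gold in colour and absorbance before running standards.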